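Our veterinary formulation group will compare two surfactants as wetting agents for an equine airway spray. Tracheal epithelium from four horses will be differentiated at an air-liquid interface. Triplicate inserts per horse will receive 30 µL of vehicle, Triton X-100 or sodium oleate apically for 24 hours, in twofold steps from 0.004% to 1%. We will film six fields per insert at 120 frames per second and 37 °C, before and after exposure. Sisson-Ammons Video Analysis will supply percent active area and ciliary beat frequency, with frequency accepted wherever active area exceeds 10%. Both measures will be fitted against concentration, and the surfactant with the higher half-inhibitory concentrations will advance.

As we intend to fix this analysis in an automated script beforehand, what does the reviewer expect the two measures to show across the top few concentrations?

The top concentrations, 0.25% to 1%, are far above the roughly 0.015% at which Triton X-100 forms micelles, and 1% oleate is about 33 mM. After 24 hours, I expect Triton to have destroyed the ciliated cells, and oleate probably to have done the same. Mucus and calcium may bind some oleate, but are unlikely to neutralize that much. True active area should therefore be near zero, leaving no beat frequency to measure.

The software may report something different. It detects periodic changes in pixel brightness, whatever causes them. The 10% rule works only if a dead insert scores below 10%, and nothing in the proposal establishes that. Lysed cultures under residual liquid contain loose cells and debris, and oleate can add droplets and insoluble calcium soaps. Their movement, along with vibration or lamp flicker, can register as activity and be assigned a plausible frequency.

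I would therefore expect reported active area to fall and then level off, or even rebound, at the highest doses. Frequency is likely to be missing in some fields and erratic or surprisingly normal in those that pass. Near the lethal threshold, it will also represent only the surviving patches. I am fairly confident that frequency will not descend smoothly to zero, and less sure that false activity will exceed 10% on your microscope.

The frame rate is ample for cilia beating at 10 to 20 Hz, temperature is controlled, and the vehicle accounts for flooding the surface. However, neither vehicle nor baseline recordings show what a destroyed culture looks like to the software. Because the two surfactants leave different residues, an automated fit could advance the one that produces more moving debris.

Could a higher area threshold solve this? Debris will probably vary with dose and insert, so a dead culture might score above a living one whose cilia are badly impaired. No cutoff would then separate them. Area and frequency come from the same pixel fluctuations and can fail together, so the evidence that tissue is alive has to come from outside the video.

I recommend running a resazurin viability assay on every insert after its final film, with lactate dehydrogenase release to corroborate destruction. Have the script read those results first and exclude destroyed inserts from both fits, however convincing their videos look. Half of the same horse's vehicle viability is a provisional cutoff to check against histology before you lock it.

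Keep low area values from surviving inserts, since those reflect ciliary impairment, and report the excluded inserts as cytotoxic at their doses. If too few doses remain for a curve, advance the surfactant with the higher concentration that spares both survival and beating.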